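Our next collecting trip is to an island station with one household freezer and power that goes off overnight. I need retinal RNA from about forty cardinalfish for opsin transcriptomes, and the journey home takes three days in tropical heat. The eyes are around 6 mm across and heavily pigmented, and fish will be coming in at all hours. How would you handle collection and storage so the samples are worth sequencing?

I'd use RNAlater, which tolerates thawing and protects RNA for about a week at 25 °C, but only a day at 37 °C.

1. Hold fish alive and sample at a consistent hour if possible, because opsin expression cycles daily. Otherwise, record times.
2. Immediately after euthanasia, remove cornea, lens and vitreous. Put each retina, minus loose pigment, into 1.5 ml RNAlater.
3. Soak overnight in a chilled cooler, then freeze among water bottles to buffer outages.
4. Travel with those bottles in a well insulated cooler, packing second retinas separately as backups.
5. Extract on columns, adding an inhibitor removal step if eluates are brown, since melanin inhibits enzymes. Aim for RIN 7 or above, and use ribosomal depletion throughout if many fall short.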